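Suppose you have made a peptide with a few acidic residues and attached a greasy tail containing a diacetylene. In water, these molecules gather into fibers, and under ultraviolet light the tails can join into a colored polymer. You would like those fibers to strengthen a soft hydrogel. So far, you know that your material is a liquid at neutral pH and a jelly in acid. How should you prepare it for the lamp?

Many of you will pick the jelly, because it looks more organized. Yet taking away the charge can leave you with less polymer. Each diacetylene must meet its neighbor at the right distance and angle, and stronger assembly apparently does not guarantee that. The liquid may already be full of suitably packed fibers.

So begin with the liquid, at pH 7 and without added salt, and let the reaction tell you where to go. Prepare roughly 5 mM samples at pH 5, 7 and 9. Irradiate them, collecting spectra between 30 seconds and an hour. The area from 400 to 700 nanometers compares how much polymer you have, while absorbance at 640 divided by absorbance at 530 tells you how blue and ordered it is. Neither gives percent conversion. Narrow in on the best pH, even if that sample still pours. If you can, add and remove a charged residue as well, and judge those variants the same way, because even a handsome β-sheet can be unreactive.

Now build the gel. Adjust all the ingredients to your chosen pH first. Use 50 mM amphiphile in 10% multiarm PEG, and add the cross-linker last, preferably one charged oppositely to the fibers, which can multiply the stiffness several times. Let it set, cover it with mineral oil, and irradiate. Your exposure is the time your slowest sample takes to stop stiffening.

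Did it work? Measure the modulus before and after, at 0.1% strain and one hertz, with a control that cannot polymerize. Then measure under the conditions of use, since a day in saline may leave only about a quarter of the stiffness.

Finally, neutral pH is a starting point with thin support. Other peptides, especially cationic ones, may prefer something else, so screen again whenever you change sequence, salts or lamp.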